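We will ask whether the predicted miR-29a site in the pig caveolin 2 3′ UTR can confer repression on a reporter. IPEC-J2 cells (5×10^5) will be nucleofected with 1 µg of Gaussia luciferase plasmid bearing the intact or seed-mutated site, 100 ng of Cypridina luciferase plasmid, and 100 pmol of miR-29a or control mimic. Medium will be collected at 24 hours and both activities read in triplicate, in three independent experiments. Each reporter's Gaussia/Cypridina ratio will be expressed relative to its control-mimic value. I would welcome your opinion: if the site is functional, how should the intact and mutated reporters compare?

I'll follow the signal from the cuvette onward. Both plasmids and the mimic enter together, so delivery differences and cell losses largely cancel in the ratio. The mimic loads into Argonaute and acts on the Gaussia transcript. Surviving transcripts yield enzyme that is mostly secreted, as is Cypridina, and the small retained fraction should be similar across conditions. The two enzymes use different substrates, so their readings stay separate.

Could the RNA load itself lower the ratio? I would expect any general burden to affect both luciferases, and the control mimic supplies the same load. To imitate targeting, it would have to single out miR-29a with the intact reporter, although the reporters differ by only a few bases. That seems unlikely, and broader effects of miR-29a would show in the mutant too.

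I also wonder about stable Gaussia secreted before the mimic becomes active, since it stays in the medium. However, loading takes only hours, while plasmid expression is still rising, so this should only slightly soften repression at 24 hours.

If the site is functional, I expect the intact reporter to fall below its control-mimic value, to roughly 0.4 to 0.8, while the mutant stays near 1. That difference would show that the site can confer seed-dependent repression on a reporter.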